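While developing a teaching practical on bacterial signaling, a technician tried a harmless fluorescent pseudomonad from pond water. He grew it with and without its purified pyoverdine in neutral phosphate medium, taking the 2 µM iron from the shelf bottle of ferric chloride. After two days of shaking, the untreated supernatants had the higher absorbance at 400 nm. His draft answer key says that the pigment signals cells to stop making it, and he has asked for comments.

The answer key goes beyond what this comparison can show. His untreated cells were probably making pigment in response to iron limitation. Pyoverdine makes that iron accessible, so even a stimulating pigment could lower the final reading.

He should repeat the exercise with newly dissolved ferrous sulfate. At just 2 µM, it can keep background synthesis off through two days of shaking, and no chelator is required. Against that background, the apparent effect may reverse.

Pigment goes into the iron-free medium first, at zero and at 1 to 10 µM, ready to catch the iron before it precipitates. Next comes filtered 1 mM ferrous sulfate at 2 mL per liter, followed by a small inoculum. The ferric series should stay for comparison. After incubation, newly made pyoverdine in µM equals the supernatant's A400 in a 1 cm cell divided by 0.019, less the amount supplied.

This baseline is not established for his isolate. Before rewriting the key, he should see undosed ferrous cultures grow with barely any pigment, or else find the lowest iron concentration that achieves this.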